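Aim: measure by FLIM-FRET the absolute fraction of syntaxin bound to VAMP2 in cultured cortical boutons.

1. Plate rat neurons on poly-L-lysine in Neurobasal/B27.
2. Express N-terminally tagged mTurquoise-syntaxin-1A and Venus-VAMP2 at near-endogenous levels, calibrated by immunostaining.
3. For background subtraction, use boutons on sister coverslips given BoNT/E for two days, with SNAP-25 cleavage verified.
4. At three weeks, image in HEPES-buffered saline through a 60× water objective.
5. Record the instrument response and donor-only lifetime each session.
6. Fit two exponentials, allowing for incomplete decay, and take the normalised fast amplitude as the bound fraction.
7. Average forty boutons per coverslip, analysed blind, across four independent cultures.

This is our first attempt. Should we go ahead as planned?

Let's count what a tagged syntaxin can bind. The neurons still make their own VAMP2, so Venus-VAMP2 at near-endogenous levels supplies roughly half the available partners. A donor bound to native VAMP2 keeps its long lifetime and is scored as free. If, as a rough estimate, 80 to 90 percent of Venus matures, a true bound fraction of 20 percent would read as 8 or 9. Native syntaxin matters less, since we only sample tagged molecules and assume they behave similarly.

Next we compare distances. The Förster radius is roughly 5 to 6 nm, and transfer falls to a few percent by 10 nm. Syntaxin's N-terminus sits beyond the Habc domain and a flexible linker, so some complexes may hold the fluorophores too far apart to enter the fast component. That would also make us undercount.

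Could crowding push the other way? It could, so a background is worth having, but only one in which the two proteins do not bind. Does BoNT/E give us that? It cuts SNAP-25 and leaves both labelled proteins intact. Fusion needs all three SNAREs, whereas FRET needs only the two tags to be close. Vesicles can still sit at the active zone, where syntaxin and VAMP2 could pair or partly assemble without ever fusing. Two days of silence should clear the complexes left over from fusion, but we have no reason to expect it to clear these. Even with complete cleavage, we risk subtracting much of the binding we set out to measure, and no later correction for dark acceptors would recover it.

Axon shafts on the treated coverslips are a better zero, since they should have few docked vesicles and few leftover complexes. They may not match the crowding in boutons, but near-endogenous expression helps to limit that error.

I would change step 3 before starting, taking the background from treated shafts and checking that it lies close to the donor-only value. We should then report the result as the fraction of tagged syntaxin detectably bound to Venus-VAMP2 at the measured expression level, since native partners and distant tags go uncounted.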